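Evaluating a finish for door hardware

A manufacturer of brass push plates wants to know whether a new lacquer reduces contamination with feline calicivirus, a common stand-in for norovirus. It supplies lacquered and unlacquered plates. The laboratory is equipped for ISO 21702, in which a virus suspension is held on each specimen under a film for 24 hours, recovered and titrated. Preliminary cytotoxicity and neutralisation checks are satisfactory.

Comparing the two kinds of plate measures only the improvement over brass. If the metal itself removes several log of virus, an active lacquer can score zero, however good the replicates. The design therefore needs an inert reference, although the standard does not require this extra control.

1. Inoculate at least three empty sterile plastic dishes alongside the plates, with identical inoculum, film, incubation and recovery. Recover additional unlacquered plates immediately.

2. Calculate mean log₁₀ titres per cm² for that baseline (U₀) and for incubated plastic (P), unlacquered brass (U) and lacquered brass (C).

3. Report background decay as U₀ − P, substrate activity as P − U, the finished article's activity as P − C, and the standard reduction as U − C.

4. Examine the absolute titres against the detection limit and the standard's minimum recovery for incubated controls. If U is near P and comfortably measurable, U − C suffices. If U lies far below P, suspect the brass. If both have collapsed, shorten the exposure.

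5. Where the brass is active, look for conditions in which it is not. Place 75 µL of virus on 2.5 cm squares of each plate and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Credit U − C to the lacquer only if U now stays near P.

Label P − C as a departure from the standard. It cannot be assigned wholly to the lacquer, since exposed metal may contribute, and a lacquered plate can be active yet worse than a bare one. Low recovery may also reflect retained virus.

Evidence for this approach comes from a single steel filter material, and brass may remain active during drying. Run the plastic comparison for every combination of virus, substrate and exposure.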